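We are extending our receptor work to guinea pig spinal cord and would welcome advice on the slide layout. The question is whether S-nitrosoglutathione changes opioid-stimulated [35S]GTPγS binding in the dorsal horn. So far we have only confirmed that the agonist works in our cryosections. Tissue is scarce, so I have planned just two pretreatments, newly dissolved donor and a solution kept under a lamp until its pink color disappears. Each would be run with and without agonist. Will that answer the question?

Save tissue for untreated and pH-matched vehicle groups, because bleached donor may still be active. Aged S-nitrosocysteine can almost erase receptor responses in rat brain sections. Whether your donor does this in cord is unknown, so test the bleached solution separately against both groups, using your opioid and an adenosine A1 agonist. Subtract each group's own basal binding, and accept the solution as a control only if responses are unchanged. Establish specificity by reversing the fresh-donor effect with 1 mM dithiothreitol during labeling and reproducing it with fresh S-nitrosocysteine.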